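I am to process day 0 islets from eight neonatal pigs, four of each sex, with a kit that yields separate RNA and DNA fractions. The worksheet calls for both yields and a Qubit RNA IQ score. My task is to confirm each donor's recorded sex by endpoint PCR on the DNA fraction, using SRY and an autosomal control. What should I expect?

An indirect quality score on enzyme-rich material, followed by amplification, gives me pause. Such a score can conceal broken template, so that a weak signal is read as true absence. Day 0 islet RNA should be presumed degraded, probably by acinar RNase, and IQ may well look acceptable anyway. For RT-qPCR, I would need electrophoresis first.

To mislead me, though, the damaged molecule has to be my template. Mine is genomic DNA, which RNase does not cut, and the IQ score enters nowhere into the call.

If the records are right, all eight samples should give the control band, and only the four males should give SRY. I will fill in the worksheet and run the PCR as usual.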